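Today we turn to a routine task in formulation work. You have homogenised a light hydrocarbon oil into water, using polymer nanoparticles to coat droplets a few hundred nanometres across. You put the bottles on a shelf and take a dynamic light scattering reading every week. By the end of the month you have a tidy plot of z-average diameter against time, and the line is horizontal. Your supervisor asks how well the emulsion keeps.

To answer, you need to know what happened to the spread of sizes. An oil with slight water solubility undergoes Ostwald ripening, in which large droplets grow at the expense of small ones. The distribution can become much wider, or even split in two, while your line stays horizontal.

So use an analytical centrifuge. Light scattering sees everything together, whereas spinning makes larger droplets cream faster and lets you detect them separately.

First, run replicates when the emulsion is new and every week afterwards. A sensible starting point is a droplet concentration of 1% by volume, cells of 2 mm and a stepped programme from 500 to 4000 rpm.

Second, turn velocities into sizes with Stokes' law, d = √[18ηv/(Δρa)]. Here v is how fast a droplet creams, η is the viscosity of the aqueous phase, Δρ is the density difference and a is the centrifugal acceleration. Using the bare oil's density leaves out the heavier coating. Your absolute diameters will be biased, but you can still track change.

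Third, and most important, draw all the volume-weighted cumulative distributions on one graph. Quote each mean and standard deviation, describe any coarse tail or extra population, and judge the differences against your replicates. Width can betray ageing when the mean has hardly moved.

Fourth, seek corroboration. Has the light scattering polydispersity increased? Can you see large droplets with an optical microscope? Does a matching emulsion of nearly insoluble squalane stay put at room temperature, as it should if ripening is responsible?

Without a centrifuge, take a definite increase in polydispersity as a sign of broadening. With nothing but your horizontal line, tell your supervisor that the question remains open. This blind spot is unexplained and has been established in only a few related systems, so your emulsion might be keeping well. The distributions will tell you.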